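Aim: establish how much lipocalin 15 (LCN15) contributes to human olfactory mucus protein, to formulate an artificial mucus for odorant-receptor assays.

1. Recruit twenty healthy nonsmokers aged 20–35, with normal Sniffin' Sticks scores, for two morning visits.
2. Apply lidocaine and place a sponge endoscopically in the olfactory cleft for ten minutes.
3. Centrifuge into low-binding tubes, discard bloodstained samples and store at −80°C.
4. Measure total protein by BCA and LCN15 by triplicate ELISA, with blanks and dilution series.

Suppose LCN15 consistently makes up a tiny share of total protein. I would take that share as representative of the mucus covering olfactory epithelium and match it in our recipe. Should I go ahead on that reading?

The share you calculate depends on whether the fluid in the sponge resembles the film that was there before you inserted it. That resting film is very thin, so even modest additions during collection could dominate the sample.

Several concerns seem manageable. Young nonsmokers with normal smell are unlikely to have lost much olfactory epithelium, and endoscopic placement limits sampling of the wrong region. Dilution by lidocaine solution should affect LCN15 and total protein equally, leaving their ratio intact. Low-binding tubes and cold storage limit later losses, while the dilution series should expose most ELISA matrix interference.

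The ten minutes of contact worry me more. The mucosa is pressed by a swelling foreign body that continually draws fluid from its surface. It can respond by leaking plasma proteins and increasing glandular secretion, while the sponge also wicks in mucus from neighbouring respiratory epithelium. Lidocaine dampens neural reflexes but does not prevent local leakage or wicking. Plasma contains roughly 70 mg of protein per millilitre, considerably more than nasal secretions, so a small admixture can greatly inflate your denominator. It contains no red cells and would pass your bloodstain check. Because everyone receives the same stimulus, the distortion could be very consistent across visits.

There is also a route to losing the numerator, since LCN15 could remain on the sponge or in gel that does not spin out. As LCN15 is associated with Bowman's glands, which supply olfactory mucus, a tiny share deserves some suspicion.

I would not set the recipe from this reading yet. I am fairly sure it risks underestimating the resting share, although I cannot say by how much. First, in a subset, compare the sponge with a brief, gentle microcapillary sample taken beforehand, measuring albumin alongside LCN15 and total protein. Second, pass some of that mucus through a sponge to check recovery. If the methods agree and recovery is good, the low share becomes a defensible target.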